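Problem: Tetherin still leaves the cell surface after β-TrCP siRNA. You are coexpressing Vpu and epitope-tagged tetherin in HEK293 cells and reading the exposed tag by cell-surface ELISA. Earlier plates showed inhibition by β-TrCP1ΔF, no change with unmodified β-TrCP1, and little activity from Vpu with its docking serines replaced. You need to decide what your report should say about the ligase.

A quick verdict of "β-TrCP-independent" would mistake partial removal for absence. Vpu can keep countering tetherin after siRNA, even though deleting both paralogs can leave it about as weak as the serine mutant. Declaring dependence from the earlier plates would also overreach. Replacing the serines and covering them with ΔF shut down a single binding site for any partner, and unmodified receptor may not cover it as persistently.

To resolve this, disrupt both β-TrCP genes and reintroduce β-TrCP2 into some of the cells. Plate these two populations beside the parental line, each with no Vpu, normal Vpu and mutant Vpu. Express every reading as a fraction of that population's no-Vpu wells.

Look at the gap between normal and mutant Vpu. If it closes in the knockout and reopens with β-TrCP2, the motif acts through the ligase in these cells. If it remains, the motif probably also acts without it. Laboratories still dispute this question, so report only motif dependence and persistence after knockdown until you have run the comparison yourself.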